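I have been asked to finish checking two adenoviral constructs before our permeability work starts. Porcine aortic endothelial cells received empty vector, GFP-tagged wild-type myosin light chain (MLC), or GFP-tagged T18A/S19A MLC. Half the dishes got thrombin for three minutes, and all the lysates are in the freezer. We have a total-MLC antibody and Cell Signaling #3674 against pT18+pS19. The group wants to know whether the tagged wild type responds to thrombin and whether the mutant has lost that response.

On an immunoblot, #3674 can give a band with only one phosphate present, because it detects S19A MLC phosphorylated at T18. In a full mutant panel I would therefore expect signal from wild type and S19A, and none from T18A or T18A/S19A. The antibody can look strictly di-phospho-specific in native lysates and stained cells, so I have to consider each construct and assay separately.

Does that affect these samples? Our only mutant has alanine at both positions, which leaves no T18 to phosphorylate. Wild type keeps S19, and its mono-phosphorylated form mostly carries the phosphate there. No lane contains the S19A single mutant, so I have no reason to count phosphates on a Phos-tag gel. An ordinary blot will answer the question.

1. I will load equal amounts of protein on duplicate SDS-PAGE gels, placing each untreated sample beside its thrombin-treated partner.
2. After transfer and blocking, I will probe one membrane with #3674 and the other for total MLC, keeping exposures below saturation.
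3. I will locate the GFP fusion at roughly 47 kDa, well above endogenous MLC at about 20 kDa, and check that it is absent from the vector lanes.
4. I will confirm that both fusions are expressed at similar levels, since a blank phospho lane means nothing if the protein is missing.
5. I will divide each fusion's phospho signal by its own total signal. Endogenous MLC is a poor reference because overexpression can suppress it.
6. I will compare treated with untreated samples, then repeat with independent cultures.

If the wild-type signal rises and the expressed mutant stays blank, I will report that thrombin increases di-phosphorylation of the tagged wild type and that the mutant lacks this response. The permeability work can then begin.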